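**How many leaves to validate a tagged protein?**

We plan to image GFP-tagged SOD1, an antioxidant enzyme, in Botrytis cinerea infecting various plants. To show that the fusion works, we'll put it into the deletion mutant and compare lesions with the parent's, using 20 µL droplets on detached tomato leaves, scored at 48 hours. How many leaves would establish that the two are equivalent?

**Best answer**

Before counting leaves, notice that you would be certifying a protective part from one setting, which may ask little of it. Where demand is slight, working and broken versions perform alike. Pigment cells cultured alone pose a related problem: an extract that amplifies a hormone signal looks inert because the neighbouring cells that supply the hormone are missing.

Your demand is the plant's oxidative burst. Detoxification mutants show little or no defect on detached tomato, possibly because its burst is weaker, though that is untested. A dead fusion could therefore pass, however many leaves you used.

Spend your replicates on attached bean, Nicotiana benthamiana and Arabidopsis, where such defects are clearer. Inoculate parent, deletion and tagged strain together, in three runs with five plants per host and at least three inoculations per plant and strain. Fit a strain × host interaction, and judge equivalence only where the deletion is clearly impaired. Then check whether burst-impaired RBOHD Arabidopsis helps the deletion proportionally more than the parent. If so, the assay is sensitive to host oxidants, and a functional fusion should track the parent on both plant lines.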